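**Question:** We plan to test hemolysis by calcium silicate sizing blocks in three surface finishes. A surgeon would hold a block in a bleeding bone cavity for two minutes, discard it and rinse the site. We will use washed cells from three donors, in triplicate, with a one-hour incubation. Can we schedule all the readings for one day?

**Best answer:** A reactive material in a short assay does make me pause, because a test that ends early can mistake a delayed response for none. Cancer lines given an inhibitor of the enzyme MTAP, for instance, can seem resistant at six days and prove sensitive at twelve. Likewise, reactive bone scaffolds can pass at one hour yet lyse very different fractions of the cells by 24 hours.

That only misleads when real exposure outlasts the test, as it does with an implant. Your blocks come out after two minutes, so the assay already lasts thirty times as long as the contact.

One day is fine. Incubate for an hour at 37 °C alongside saline and water controls, subtract cell-free blanks, and report the result for brief contact, taking below 2% as non-hemolytic.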